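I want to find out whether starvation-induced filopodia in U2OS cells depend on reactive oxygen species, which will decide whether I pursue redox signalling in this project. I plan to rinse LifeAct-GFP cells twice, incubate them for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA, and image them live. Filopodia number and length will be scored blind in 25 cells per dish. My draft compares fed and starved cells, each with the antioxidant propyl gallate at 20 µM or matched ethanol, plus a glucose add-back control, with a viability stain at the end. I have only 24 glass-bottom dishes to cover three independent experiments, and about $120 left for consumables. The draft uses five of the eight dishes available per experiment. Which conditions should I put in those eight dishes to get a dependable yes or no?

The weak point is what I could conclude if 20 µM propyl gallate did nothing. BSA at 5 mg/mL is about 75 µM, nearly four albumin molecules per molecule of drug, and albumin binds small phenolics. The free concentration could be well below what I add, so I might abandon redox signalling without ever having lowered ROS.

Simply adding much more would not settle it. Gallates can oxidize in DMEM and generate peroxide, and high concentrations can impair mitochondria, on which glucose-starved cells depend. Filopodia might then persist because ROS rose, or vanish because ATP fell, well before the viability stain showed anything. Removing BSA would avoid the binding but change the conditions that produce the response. But could even 20 µM supply peroxide? Besides oxidizing in the medium, a compound that scavenges superoxide can convert it to H₂O₂. If H₂O₂ is the signal, my antioxidant might feed the response, even while a superoxide probe reported that oxidation had fallen. No adjustment of the dose would make that negative trustworthy. I need to remove peroxide itself, and catalase does so cheaply, with the BSA left in place.

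My eight dishes will be fed, starved, glucose add-back, starved with catalase, starved with heat-inactivated catalase, fed with a nontoxic dose of H₂O₂, starved with propyl gallate, and starved with propyl gallate plus catalase, all at equal ethanol. The inactive enzyme will show whether suppression needs catalytic activity.

The verdict will rest on catalase. If it consistently brings starved counts toward fed levels in viable cells, and peroxide induces filopodia in fed cells, I will pursue redox signalling. Any rise with propyl gallate that catalase cancels would strengthen that answer. If catalase does nothing, I will have evidence against extracellular H₂O₂, although a signal confined inside the cell would remain possible.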